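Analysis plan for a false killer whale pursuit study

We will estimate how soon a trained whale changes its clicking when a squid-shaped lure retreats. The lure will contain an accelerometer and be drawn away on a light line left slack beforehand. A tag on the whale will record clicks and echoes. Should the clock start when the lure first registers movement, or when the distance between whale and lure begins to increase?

We will calculate both, and add the first echo change as a third starting point. A lure must accelerate before outrunning its pursuer, so sensor onset can precede the first cue while range reversal can follow it. For spheres pulled from harbour porpoises, the gap can be about 100 ms, enough to double a latency. That estimate has little evidence behind it, and we will treat it only as a risk for this rig.

After synchronising the instruments, we will stack click-aligned echo envelopes and retain pulls with V-shaped traces. Over 10–20 pulls, we will compare sensor onset, the first departure of echo range or level from trend, and the apex. All three latencies will be reported.

If the gap is well below our required precision, onset will suffice. If it is large, we will compare slack take-up alone with no-pull trials. Extra responses to take-up will require removing that cue or reporting a range. Otherwise, our primary estimate will use the echo departure if it comes well before the apex, and the apex, with the lead stated, if it does not.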